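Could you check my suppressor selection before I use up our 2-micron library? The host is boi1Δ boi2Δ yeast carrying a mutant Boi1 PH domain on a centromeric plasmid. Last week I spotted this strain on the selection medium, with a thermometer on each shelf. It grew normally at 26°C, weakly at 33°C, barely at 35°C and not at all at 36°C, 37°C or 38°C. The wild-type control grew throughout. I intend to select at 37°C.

Go ahead at 37°C. That temperature is a poor choice when a mutant fails at an intermediate temperature and recovers with more heat, as some full-length boi1 alleles do, possibly because PI(4,5)P2 rises. Your spots show a steady decline with no recovery, in the very construct and medium you will use. They also show that a degree of drift either way will not restore growth.

1. Transform the library and an empty vector into separate portions of the same culture, and allow recovery at 26°C.
2. Keep a small dilution at 26°C to count transformants, and incubate the selection plates at 37°C.
3. Put the empty-vector plates on the same shelf to reveal spontaneous background growth.
4. Pick colonies, recover their library plasmids, and retransform fresh mutant cells to confirm that growth follows the plasmid.
5. Sequence the insert ends and subclone to find the responsible gene. Expect BOI1 and BOI2 themselves among the hits.

You would need a new temperature series only if you changed the construct, strain or conditions.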